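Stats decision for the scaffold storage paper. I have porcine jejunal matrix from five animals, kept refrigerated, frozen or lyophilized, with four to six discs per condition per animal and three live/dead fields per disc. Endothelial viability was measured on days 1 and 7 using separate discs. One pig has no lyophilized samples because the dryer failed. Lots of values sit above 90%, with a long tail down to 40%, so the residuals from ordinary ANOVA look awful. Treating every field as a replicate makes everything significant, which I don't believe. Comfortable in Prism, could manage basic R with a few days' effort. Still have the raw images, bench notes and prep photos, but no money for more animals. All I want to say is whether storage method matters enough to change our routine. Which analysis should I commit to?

Use a mixed-effects model on logit-transformed viability, with pig as the replicate. Prism can do this despite the missing group.

1. Pool live and dead counts per disc, calculate ln((live + 0.5)/(dead + 0.5)), and average per pig, storage method and day.
2. Fit storage, day and their interaction, matching both factors by pig, with Geisser-Greenhouse correction.
3. Compare each alternative with your routine using Dunnett's intervals, and plot each pig's percentages.
4. Decide beforehand what would justify switching, perhaps ten percentage points at day 7, and judge on the back-transformed scale. Wide intervals mean inconclusive rather than equivalent.

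First, check your photos and notes, blind to storage, for whether the low discs share a seeded face, prep batch or region. Jejunal submucosa has smooth and wrinkled regions, and endothelial viability can be much lower on wrinkled tissue. If you used both, also compare storage within each. If storage coincides with region, no model can separate their effects. Report any resulting exclusions as a sensitivity analysis.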